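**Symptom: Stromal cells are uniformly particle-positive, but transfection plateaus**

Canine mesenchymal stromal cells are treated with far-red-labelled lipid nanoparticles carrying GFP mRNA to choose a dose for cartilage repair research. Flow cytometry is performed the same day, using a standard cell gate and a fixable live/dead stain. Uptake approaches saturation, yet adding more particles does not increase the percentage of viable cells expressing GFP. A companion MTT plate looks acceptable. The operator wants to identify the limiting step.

**Possible cause**

The viable gate may contain injured cells. Even empty lipid nanoparticles can create a population with low forward scatter within hours. With reporter cargo, such cells show nearly full uptake and very little expression, resembling failed endosomal escape. An amine-reactive stain can overlook around half of them, and a reassuring MTT result does not exclude them.

**Diagnosis**

1. Compare scatter in dosed and undosed samples after excluding debris and doublets. Draw separate gates around the main cloud and any cloud with lower forward scatter but similar side scatter.
2. Back-gate the particle-positive, GFP-negative cells to see which cloud they occupy. Do this before changing the formulation.
3. Confirm injury in unfixed cells. Incubate them with propidium iodide at 5 µg/mL and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes at room temperature, protected from light. Add more binding buffer and run without a wash. Where channels conflict, dose matching wells with unlabelled particles carrying non-fluorescent cargo.
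4. Estimate contamination of the old viable gate as h = (d − e)/(1 − e), where d is the damaged fraction of singlets and e is the fraction of singlets removed by the fixable stain. For illustration, d = 0.30 and e = 0.15 give about 0.18. If damaged cells express nothing, transfection is understated by about 18% of its true value.

**Remedy**

Redefine viable cells as stain-negative members of the main cloud, and investigate delay or escape only there. Classify the shifted, stain-positive cells as damaged or dying. Tabulate abundance, uptake and expression for both groups. Recheck each dose and harvest time with absolute counts, because cell loss can resemble improvement.

**Scope**

The scatter change is documented in only a few cancer lines, and the staining gap only in HeLa with one dilution of eFluor 450. Standard gating is adequate if your treated cells show no shift and the stains agree. Heat-killed controls cannot establish that agreement.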